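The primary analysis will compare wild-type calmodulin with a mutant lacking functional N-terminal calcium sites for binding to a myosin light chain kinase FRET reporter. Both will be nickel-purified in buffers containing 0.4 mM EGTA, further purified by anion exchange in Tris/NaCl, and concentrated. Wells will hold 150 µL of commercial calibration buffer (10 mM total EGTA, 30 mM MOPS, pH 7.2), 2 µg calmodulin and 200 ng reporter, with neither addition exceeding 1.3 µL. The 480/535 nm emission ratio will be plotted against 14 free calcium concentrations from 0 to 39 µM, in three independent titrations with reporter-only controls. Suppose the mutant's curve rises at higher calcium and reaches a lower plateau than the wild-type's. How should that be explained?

Your additions could in principle move free calcium, so it is worth putting numbers on that. Together they make up under 2% of the well. Even if both still contained 0.4 mM EGTA, they would add only about 7 µM chelator to 10 mM, and anion exchange should have removed much of it. The weakly buffered 39 µM point might fall by roughly a tenth, with much smaller changes through the buffered range. Calmodulin, at roughly 0.8 µM, can bind only about 3 µM calcium, and the little Tris and NaCl added will barely alter pH or ionic strength. None of this could produce a substantial separation between the curves.

EGTA can also strip some nickel from the column, and nickel could bind calmodulin or quench fluorescence. However, the second purification, the roughly hundredfold dilution and the assay's large excess of chelator make meaningful interference unlikely.

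The plateau needs a little more care. Calmodulin is in roughly fortyfold excess over reporter, so a modest error in active protein concentration would barely affect a tight complex. A much weaker mutant complex, though, could level off with its calcium sites full and some reporter still unbound. A fully bound reporter held in a different shape would also give a lower ratio.

I would explain the result as a real effect of disabling the N-terminal sites. Binding separates the fluorophores and raises the 480/535 ratio, and the mutant's intact C-terminal lobe still supports that calcium-dependent interaction. Without the calcium-loaded N-terminal lobe to help grip the target and stabilise the complex, more calcium is needed, which shifts the curve rightward. The lower plateau reflects lower occupancy, a smaller FRET change per complex, or both. To distinguish these, raise the mutant concentration at 39 µM calcium: approaching the wild-type plateau indicates weaker affinity, while a persistently lower ceiling indicates a different bound conformation.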